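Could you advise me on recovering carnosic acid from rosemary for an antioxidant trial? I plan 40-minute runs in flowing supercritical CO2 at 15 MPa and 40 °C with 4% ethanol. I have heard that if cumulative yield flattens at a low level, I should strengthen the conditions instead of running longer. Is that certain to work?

No, a gain is not guaranteed for rosemary, but it is the right move once the curve is flat. More ethanol and heat raise the plateau for marigold faradiol esters, where extra time adds little. Results differ between labs, though, and some mild extractions nearly catch up.

Run your settings for 80 minutes, assay ten-minute fractions against standards, and plot cumulative yield. Compare higher ethanol at two temperatures, since the two interact. Keep the mild method only if its late yield repays the time and solvent. Otherwise, adopt the pairing that recovers the most carnosic acid.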